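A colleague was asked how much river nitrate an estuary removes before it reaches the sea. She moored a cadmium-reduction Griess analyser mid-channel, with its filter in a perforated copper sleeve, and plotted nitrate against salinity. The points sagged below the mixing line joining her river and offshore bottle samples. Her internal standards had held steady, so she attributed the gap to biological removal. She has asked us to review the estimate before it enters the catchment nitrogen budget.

The removal estimate should wait, because the sleeve could produce that sag by itself. In estuarine water, leached copper apparently persists as Cu(I), protected by thiols and chloride, and destroys the assay's diazonium intermediate. Readings can fall by a fifth or by far more than half. Her bottle samples escaped this loss, so any colour missing from the moored readings is counted as nitrate removed.

Steady internal standards say nothing about a sleeve they never cross. Nor does the copper coating on the cadmium column prove tolerance, as it should remain metallic.

She should collect fresh water spanning the plotted salinities and analyse replicates through the sleeved intake and an entirely plastic one, matching the deployment's standing time. Clean standards cannot substitute for this water. She should then plot 100 × (sleeved/plastic − 1) against salinity. Negative values beyond replicate scatter mean that removal has been overstated.

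One correction factor would not rescue the budget, since the loss usually grows seaward. She should rebuild the mixing plot from bottle samples, or redeploy with a plastic intake verified against simultaneous bottles, and interpret only the sag that remains.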